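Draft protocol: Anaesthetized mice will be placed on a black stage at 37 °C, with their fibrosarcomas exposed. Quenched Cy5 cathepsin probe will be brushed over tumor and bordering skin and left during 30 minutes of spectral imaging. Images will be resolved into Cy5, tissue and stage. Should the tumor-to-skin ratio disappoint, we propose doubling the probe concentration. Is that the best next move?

Comments: The draft leaves an added reagent on the specimen and treats it as invisible until it reacts. Whenever such an additive emits in the measured band, its light is booked as the biological event. The endocytosis blocker dynasore does this in cell imaging, where its own glow can be mistaken for evidence that tagged proteins interact.

Quenched probe also emits before activation. With a single Cy5 component, most of that light counts as enzyme activity, raising the skin value and flattening the ratio. Doubling the dose would add more of it, and you might then abandon a useful probe.

Intact probe can differ spectrally from the activated form, so first try fitting it separately. The size of the benefit has not been established.

1. Record autofluorescence and stage before brushing.
2. Obtain the intact spectrum from skin immediately afterwards. Tumor can begin activating within a minute.
3. Obtain the activated spectrum from tumor at its peak.
4. Subtract local autofluorescence from both, and confirm that their shapes differ more than repeats do.
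5. Unmix with all four spectra, check that skin stays low in the activated channel, and reassess contrast there.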